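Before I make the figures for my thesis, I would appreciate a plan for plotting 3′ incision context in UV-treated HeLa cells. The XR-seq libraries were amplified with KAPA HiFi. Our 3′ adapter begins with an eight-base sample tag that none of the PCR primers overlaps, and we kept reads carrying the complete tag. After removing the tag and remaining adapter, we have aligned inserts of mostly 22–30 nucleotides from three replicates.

Take each insert's 3′ end as the incision position, making sure to respect strand. That means the highest aligned coordinate for plus-strand reads and the lowest for minus-strand reads.

Such ends can mislead when fragments lacking an adapter amplify through priming on adapter-like insert bases, which trimming then removes. Your retained reads, however, all carry a tag that no primer could have supplied. They acquired it by ligation, so the junction marks the fragment's end. Discarding reads because their downstream bases resemble the adapter would only cost you genuine cuts.

Proceed with the ordinary analysis. Confirm the length window by multiplying each length's read count by its highest positional dipyrimidine frequency and finding where that value falls away. Extract about ten reference bases on both sides of each cut, reverse-complementing minus-strand windows. Compare base frequencies at each position with background sites similarly spaced from dipyrimidines, so that the lesion itself is not mistaken for a cutting preference. Plot the replicates separately, and pool them if they agree.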